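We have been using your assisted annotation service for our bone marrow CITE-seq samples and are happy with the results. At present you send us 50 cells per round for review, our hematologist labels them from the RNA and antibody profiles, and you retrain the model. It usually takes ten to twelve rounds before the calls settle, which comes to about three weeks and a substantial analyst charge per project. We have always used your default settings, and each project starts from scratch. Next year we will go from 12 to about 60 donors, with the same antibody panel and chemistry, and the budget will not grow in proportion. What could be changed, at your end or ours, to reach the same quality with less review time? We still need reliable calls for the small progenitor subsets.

The biggest saving should come from no longer starting each project from scratch. With the same panel and chemistry, your 12 reviewed donors can train a starting model, so review becomes mostly checking and correcting. I would make these changes, in this order:

1. Build one reference. We would pool your hematologist's labels, reconcile the names, and map new donors onto it using both RNA and protein, for example with Seurat WNN or totalVI. Holding out whole donors will show how well it transfers before you commit.

2. Review donors together. One set of rounds per batch of 12 to 20 donors avoids teaching the model the same distinctions repeatedly.

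3. Target the cells we send. We should prioritize uncertain progenitors and poorly mapped cells, remove near duplicates, and include about 10% random picks to catch confident mistakes. We should also confirm that our defaults filter doublets separately and then take the most uncertain cells, since picking around a moderate level of uncertainty, such as the 75th percentile, can teach the model less than random picks. A separate classifier within the CD34-positive compartment can help with the finer subsets.

4. Use fewer handoffs. Two to four rounds of 75 to 100 cells is a reasonable pilot target. Larger rounds are slightly less efficient per label, but cut waiting and analyst time. If your hematologist's hours are the tighter limit, ask for rounds of 25 in a single live session.

5. Agree on a stopping rule. One option is to stop when under 2% of calls change for two rounds and each progenitor subset meets your precision and recall targets on independent, blindly labeled cells. Even 50 cells per subset leaves about eight percentage points of uncertainty at 90%, so accumulate this audit set across projects.

6. Keep the input stable. At your end, titrate new antibody lots and include an aliquot of the same control marrow in each batch. If progenitors are simply too scarce, add a CD34-enriched fraction.

Ask us first to replay a finished project using a model trained only on the other donors, and quote from that result. Diseased or treated marrow that maps poorly may still need full review.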